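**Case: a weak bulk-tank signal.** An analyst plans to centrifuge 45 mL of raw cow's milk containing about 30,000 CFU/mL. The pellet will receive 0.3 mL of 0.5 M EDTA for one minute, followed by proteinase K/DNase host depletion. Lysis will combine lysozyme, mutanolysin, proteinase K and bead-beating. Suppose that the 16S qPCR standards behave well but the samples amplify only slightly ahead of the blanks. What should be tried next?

**Discussion.** Incomplete lysis is the customary suspect, but the method already attacks cell walls both enzymatically and mechanically.

Further upstream, it allows an unwanted component to consolidate and then relies on a short treatment to reverse the change. Calculating that enough reagent is present says little about how completely it will act on a dense mass in the time allowed. Any remainder accompanies the cells into subsequent reactions.

Centrifuging untreated milk packs casein and bacteria into one clot. Residual casein probably interferes with proteinase K during depletion, although whether the eventual loss lies in DNA recovery, amplification or both is unresolved. The analyst might dismiss a usable milk as having too few bacteria to measure.

The next attempt should add EDTA to the milk before centrifugation. This prevents the clot and gives three- to fourfold more signal, equivalent to about 1.6–2 cycles. Because the contributions of timing, dose and contact time are not known separately, the full recipe should be followed. Mix 45 mL milk with 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE, and spin at 13,000 × g for 20 minutes at 4 °C. Run both versions on replicate aliquots of one milk, looking for an unclotted pellet and a wider gap from the blanks with early addition.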